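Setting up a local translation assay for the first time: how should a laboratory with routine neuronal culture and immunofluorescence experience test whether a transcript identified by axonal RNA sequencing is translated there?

I would use a puromycin proximity ligation assay (puro-PLA) in microfluidic chambers. Puromycin tags nascent chains, and antibodies against puromycin and your protein produce a fluorescent dot where they bind close together, so the method builds directly on immunofluorescence.

1. Grow neurons in chambers with grooves at least 450 µm long, usually for 7 to 14 days. Confirm that distal processes are tau positive and MAP2 negative.
2. Check that the transcript is present by single-molecule FISH, because slight somatic contamination can mislead axonal sequencing.
3. Choose a rabbit antibody against your protein, ideally knockout validated and recognising the N terminus, which is made first. Pair it with mouse anti-puromycin and titrate both by ordinary staining.
4. Add 2 µM puromycin in warm medium to the axonal side only for 5 to 10 minutes, keeping the somatic fluid level higher to limit labelling of cell bodies. Fast transport could carry their products through the grooves within minutes, so a short pulse alone does not establish origin. Rinse quickly and fix in 4% paraformaldehyde for 15 minutes.
5. Permeabilise with 0.1 to 0.2% Triton X-100, follow a commercial PLA kit protocol and counterstain axons with a chicken or directly labelled antibody. Keep samples humid, since drying creates false dots.
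6. Include controls with no puromycin, each primary antibody omitted, and 40 µM anisomycin added 30 minutes before and during the pulse. β-actin is a useful positive control. To measure crossover into axons, label only the somatic side of sister chambers, with the fluid levels reversed.
7. Count dots per 100 µm of axon, blind to condition, in at least three independent cultures. Image the cell bodies too.

Convincing evidence is an axonal signal that falls sharply with anisomycin and with target knockdown, while cell bodies remain unlabelled. Ideally it also exceeds the crossover signal. Persistence in axons severed just before labelling rules out delivery from the soma. Puromycylated chains diffuse after release, so dots do not mark exact translation sites.

If no good antibody exists, use a photoconvertible reporter carrying the transcript's UTRs. For many candidates, axonal ribosome pulldown is more efficient, although it shows only ribosome association.

Practise first with β-actin on ordinary coverslips, where somata provide a strong signal and mistakes cost little.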